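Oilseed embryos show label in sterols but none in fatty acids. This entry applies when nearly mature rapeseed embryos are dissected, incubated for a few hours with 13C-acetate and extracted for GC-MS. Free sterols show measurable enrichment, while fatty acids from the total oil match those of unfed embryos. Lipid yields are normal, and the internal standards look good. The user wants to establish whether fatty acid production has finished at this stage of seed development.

The likely difficulty is the oil already stored. Excess enrichment equals incorporated tracer carbon divided by total pool carbon. Weeks of accumulated oil can therefore conceal as much new label as the sterols received, or more, within the scatter of natural 13C.

Estimate that ratio from measured oil content and an independent incorporation figure, such as a radiolabel pilot. If it approaches the scatter among unfed embryos, switch to [1-14C]acetate, which has negligible natural background. Keep the medium and timing unchanged. Extract and transesterify the lipids, separate fatty acid methyl esters from sterols by thin-layer chromatography, and count the complete bands. Divide each band's dpm by the medium's dpm per nmol of total acetate, then express it per embryo per hour. This measures retained acetate label and omits synthesis from other precursors.

Record the original result as below detection. Multiply the smallest detectable excess by pool carbon to obtain an upper bound. Dilution is only a candidate explanation, so check that the radiolabel result, converted to carbon, falls within that bound.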